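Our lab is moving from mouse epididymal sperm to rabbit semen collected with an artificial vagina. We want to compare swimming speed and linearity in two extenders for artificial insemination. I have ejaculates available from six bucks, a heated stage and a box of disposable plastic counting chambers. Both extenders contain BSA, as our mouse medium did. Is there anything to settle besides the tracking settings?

Find out whether the cells swim freely in those chambers. In mice, albumin keeps nearly all epididymal sperm off glass, yet most fresh ejaculated sperm still attach by the head. That does not establish what rabbit sperm do on plastic, so check directly. Tethered cells can register as motile, making the extender that permits more sticking look slower.

Load fresh ejaculate in each extender and inspect the recordings yourself. Count motile cells that travel freely, catch temporarily, or stay fixed with their tails working. If the last two groups total about 10% or less, keep your chambers.

Otherwise, try glass slides and coverslips dipped warm in molten 0.5–1% agarose in water, then drained and dried. Face the coatings inward with roughly 100 µm spacers, rehydrate at 37°C with medium, and drain. Repeat the count beside uncoated chambers using the same ejaculate, confirming that flagellar activity holds up. Poly-HEMA is another candidate.

Compare extenders at one short, consistent time after collection, using tracks that never attach. Report attachment for each buck and extender, and if it differs, see whether including those tracks alters your choice.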